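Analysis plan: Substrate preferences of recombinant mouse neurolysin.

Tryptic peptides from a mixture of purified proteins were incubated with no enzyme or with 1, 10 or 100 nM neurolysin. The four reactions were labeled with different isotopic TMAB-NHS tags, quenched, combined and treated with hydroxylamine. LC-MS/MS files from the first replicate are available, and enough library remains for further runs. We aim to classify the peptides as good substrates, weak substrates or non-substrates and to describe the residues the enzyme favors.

The principal analytical decision is that only peptides lacking Cys, Tyr and His will be quantified. TMAB-NHS preparations can carry impurities that iodinate Tyr and His and cyanylate Cys to different extents. With f denoting the fraction lost this way:

Observed ratio = true ratio × (1 − f_enzyme) / (1 − f_control).

Scoring every peptide could therefore turn differences between reagents into an apparent residue preference. Our hydroxylamine step removes tag esters from Tyr but leaves iodination intact, and channel normalization cannot correct selective losses.

1. The search will specify TMAB at N-termini and Lys and allow nontryptic C-termini. Variable modifications will comprise oxidized Met, monoiodinated (+125.897 Da) and diiodinated (+251.793 Da) Tyr and His, and cyanylated Cys (+24.995 Da).

2. Each assignment must have one tag per free amine, a plausible charge, and b or y ions explaining most major fragments.

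3. All sequences containing any of the three residues will be excluded, whether they appear to be substrates, products or non-substrates. Unmodified forms will also go, because they bear the loss even when no side product is identified. We anticipate retaining roughly half the library.

4. Cleavage will equal 1 − enzyme intensity / control intensity. At 100 nM, values of at least 60% will define good substrates and 20–60% weak substrates, provided the dose trend is consistent. Peptides with little change will count as non-substrates, and rising products will be analyzed separately.

5. Later replicates will use different tag assignments to distinguish dose effects from tag effects. We will also label identical untreated aliquots with all four reagents and compare ratio scatter between excluded and retained peptides.

The size of the effect in our batches is unknown. We will relax the exclusion only if those aliquots show equal channels and negligible side products. Failing that, preferences for Cys, Tyr and His will be reported as untested, pending label-free measurements.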